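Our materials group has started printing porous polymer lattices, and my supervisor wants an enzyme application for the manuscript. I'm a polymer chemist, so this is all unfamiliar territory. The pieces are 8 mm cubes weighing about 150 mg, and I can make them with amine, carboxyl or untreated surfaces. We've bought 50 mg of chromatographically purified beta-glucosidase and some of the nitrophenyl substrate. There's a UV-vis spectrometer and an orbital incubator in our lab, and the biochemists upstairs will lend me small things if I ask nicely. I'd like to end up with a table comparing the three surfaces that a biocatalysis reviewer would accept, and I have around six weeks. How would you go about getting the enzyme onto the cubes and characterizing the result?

I'd compare adsorption on untreated cubes, glutaraldehyde coupling on amine cubes and EDC/NHS coupling on carboxyl cubes. Allow one week to learn the assay, two to optimize and three for independent triplicates and stability.

Prewet the cubes with aqueous ethanol, then buffer, to expel air. Activate amines with 1% glutaraldehyde at pH 7 for an hour, and carboxyls with 50 mM each of EDC and NHS in MES, pH 5.5, for 20 minutes. Rinse, then gently shake each cube overnight, cool, with 0.5 mg enzyme in 2 mL phosphate, pH 7. Wash with buffer and 0.5 M NaCl, saving all liquids and some starting solution for activity and Bradford protein assays (ask upstairs). Blank with buffer shaken with a cube, and check for precipitate, which would count as bound.

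Shake each cube in 10 mL of 5 mM substrate at pH 5 and 37 °C. Quench timed samples in sodium carbonate and read at 405 nm against nitrophenol standards. Use enzyme-free cubes to check for product adsorption.

Tabulate bound protein, immobilization yield (percentage of protein removed from solution), activity per gram, effectiveness (activity per mg bound divided by starting activity per mg), activity recovery (cube activity divided by activity offered) and retention after ten cycles. Activity lost from solution can overstate binding, because shaking with cubes may inactivate unbound enzyme, which shows as lower activity per mg in the liquid. Compare thermal stability with free enzyme, and test leaching by removing a cube mid-reaction.

If recovery is poor, lower the loading or print thinner struts, since diffusion often limits the rate.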